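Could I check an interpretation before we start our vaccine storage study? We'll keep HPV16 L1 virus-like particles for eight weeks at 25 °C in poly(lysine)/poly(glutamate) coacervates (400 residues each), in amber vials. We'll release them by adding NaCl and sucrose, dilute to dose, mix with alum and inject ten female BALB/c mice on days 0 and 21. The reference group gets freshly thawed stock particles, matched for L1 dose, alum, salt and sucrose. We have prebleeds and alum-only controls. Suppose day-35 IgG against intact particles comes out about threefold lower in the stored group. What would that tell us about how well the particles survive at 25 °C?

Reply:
A threefold drop first has to stand clear of mouse-to-mouse variation. With ten animals per group it plausibly would, depending on the spread of log titres. Your prebleeds and alum-only animals cover background binding, and intact particles are a sensible ELISA antigen because damaged L1 tends to raise fewer antibodies against conformational epitopes. Two doses with alum can compress differences, so the titre ratio would not translate directly into a fraction of particles lost, but it could still indicate damage.

The harder question is what else is in the syringe. Adding salt loosens the coacervate without removing either polymer, so only your stored group receives poly(lysine) and poly(glutamate). Chains of 400 residues associate strongly, and diluting to dose lowers the salt, which may let complexes form again around the particles. Poly(glutamate) could also compete for binding sites on aluminium hydroxide or bind the basic surface patches of L1. Any of these might lower the response to perfectly intact particles. Conversely, poly(lysine) complexes can act as adjuvants and might conceal a larger loss. These are risks rather than established effects in your formulation, but they could plausibly reach threefold.

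Those particles have also been through encapsulation and release, which the stock has not. Incomplete recovery or damage on the first day would look just like deterioration over eight weeks. Matching L1, salt and sucrose cannot resolve that, since equal protein need not mean equal accessible, assembled antigen.

I would therefore read your result as showing that the stored formulation is less immunogenic than fresh stock, with survival at 25 °C still undetermined, and I am confident of that limit. Before starting, add one group given the same particle lot, freshly encapsulated and released identically before each injection. If it matches the stored group, the shortfall comes from formulation or processing, with no detectable cost of storage. If it matches the stock, you can reasonably attribute the drop to the eight weeks at 25 °C.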